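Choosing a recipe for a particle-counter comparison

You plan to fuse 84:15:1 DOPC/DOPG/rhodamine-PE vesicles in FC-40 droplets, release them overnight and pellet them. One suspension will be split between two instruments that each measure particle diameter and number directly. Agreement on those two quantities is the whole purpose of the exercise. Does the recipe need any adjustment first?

No adjustment is needed. This route does retain DOPC and dye about a third as well as DOPG, which calls for LC-MS/MS of input and product whenever a conclusion rests on the lipid ratio. Your comparison rests only on size and count, and you are measuring both directly on the same suspension. Lowering DOPG to compensate would add work and might leave you fewer particles. Prepare the usual mix, list 84:15:1 as the starting ratio, and run it on both instruments.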